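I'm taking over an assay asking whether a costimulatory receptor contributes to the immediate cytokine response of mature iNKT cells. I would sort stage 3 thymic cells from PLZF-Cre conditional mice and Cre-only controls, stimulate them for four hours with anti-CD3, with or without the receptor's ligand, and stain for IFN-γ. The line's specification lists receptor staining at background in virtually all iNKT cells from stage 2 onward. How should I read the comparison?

PLZF-Cre misleads when protein is still present at the step being tested, as with Il2rb, where deletion is late and partial and iNKT development looks normal. Here the receptor is already gone a stage before the cells I'm sorting, so they are true knockouts for this stimulation.

I'll calculate the ligand-induced change in IFN-γ-positive cells for each mouse and compare genotypes. If the boost shrinks, I'll conclude that the receptor contributes. If it is preserved, with a tight confidence interval, I'll call the receptor unnecessary for this response.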